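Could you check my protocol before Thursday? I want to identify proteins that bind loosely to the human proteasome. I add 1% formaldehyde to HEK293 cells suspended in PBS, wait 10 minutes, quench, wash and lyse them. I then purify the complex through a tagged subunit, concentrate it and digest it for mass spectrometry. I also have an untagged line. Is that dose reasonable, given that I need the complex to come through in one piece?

Keep the 1% formaldehyde and the 10-minute incubation. That is a standard starting point for capturing loose partners in cells.

The same dose causes trouble when it is added to purified protein in solution, where it can produce aggregates and disrupt assemblies within 10 minutes. For that job you would choose an NHS ester such as BS³. Your proteasomes, however, meet the formaldehyde inside intact cells, where crowding probably restrains them. By the time you purify and concentrate them, the reagent has been quenched and washed away. The dose limits for purified protein therefore do not apply, and cutting the dose could cost you the weak partners you want.

Fix the tagged and untagged lines side by side, with identical timing and independent replicates. Quench, wash, lyse and purify as planned, and confirm on a blot that you recover the tagged subunit. Then digest the samples and rank candidates by their enrichment over the untagged control. Remember that an enriched protein may associate with the proteasome indirectly.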